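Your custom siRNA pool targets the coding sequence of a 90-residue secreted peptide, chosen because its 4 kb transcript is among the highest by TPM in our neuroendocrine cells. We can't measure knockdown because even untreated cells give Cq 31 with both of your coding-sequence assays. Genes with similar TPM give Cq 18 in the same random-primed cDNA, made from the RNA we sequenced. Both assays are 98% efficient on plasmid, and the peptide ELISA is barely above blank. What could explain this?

Most likely, the high TPM comes from reads outside the coding sequence, probably in a long 3′ UTR, and very little peptide-coding mRNA is present. Thirteen cycles is roughly an 8,000-fold gap, and the low ELISA agrees with the qPCR. The coding sequence is only about 270 bases of your 4 kb transcript, so reads from elsewhere could easily dominate its count.

The quickest test is to open the alignments in IGV and compare coding and UTR coverage, separating reads by strand and mapping quality. Compare with transcripts of similar length, since 3′-tag libraries and degraded, poly(A)-selected RNA give a general 3′ excess. These are the possibilities:

1. The cells contain abundant RNA from this gene that lacks the coding region. Some short peptide genes have far deeper coverage over the 3′ UTR, though how often and why are unclear. Look for UTR coverage starting downstream of the coding region, or junctions that skip it. Confirm with 5′ RACE or RT-PCR across the junction.
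2. Another RNA is being counted as this transcript. A narrow UTR pile-up suggests a repeat or embedded small RNA, while opposite-strand or continuous flanking coverage suggests an overlapping gene. Recount uniquely mapped, correctly stranded reads over the coding sequence. If you used Salmon, rerun with genome decoys.
3. Both assays miss the endogenous sequence, since plasmid efficiency doesn't test for variants, alternative splicing or poor reverse transcription. This is only worth pursuing if coding coverage is deep, and it wouldn't by itself explain the ELISA. Compare the primer and probe sites with your reads, then redesign or reverse transcribe at about 55 °C with a thermostable enzyme.

At the bench, run an assay in the heavily covered region beside both coding assays, including no-RT controls and RNA from a tissue known to make the peptide. A Cq near 18 there, with the coding assays still at 31, would confirm that the abundant RNA lacks the coding region. The no-RT controls matter because 31 could be residual genomic DNA.

Please hold off on further transfections, as the pool probably has little target in these cells. If coding expression is negligible, switch to a line that expresses it, or validate the pool against a cotransfected coding-sequence construct. When choosing another line or target from full-length RNA-seq, rank on coding-sequence depth (aligned bases within it divided by its length) and check that reads cover the mature peptide. If the abundant RNA itself interests you, it will need siRNAs against that region.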